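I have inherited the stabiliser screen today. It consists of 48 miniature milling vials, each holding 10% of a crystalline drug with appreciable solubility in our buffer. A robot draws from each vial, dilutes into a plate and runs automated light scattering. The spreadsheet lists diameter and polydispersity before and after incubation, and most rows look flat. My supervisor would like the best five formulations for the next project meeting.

I could sort by size and drift, but what did the robot actually collect? Needles lying at the bottom would never reach the plate, and the remaining nanoparticles would read normally. Worse, sorting smallest first favours the most soluble particles, which feed crystal growth fastest in a warm incubator. Adding zeta potential would only tell me about aggregation.

So I need the microscope before I shortlist anything. I will redisperse the original vials and view them undiluted at 200× and 500×, with a fixed field count and no drying. Any needle over 2 µm eliminates that formulation.

Nobody imaged the starting material, so I must remake the survivors. Those with needles when fresh get logged as initial failures. The others get ten days sealed at room temperature and 40 °C, then another look. I will rank only the clean ones, even if that leaves fewer than five.

I have little basis for a safe diameter for this drug. The finalists still need confirming in our final vehicle, and I will make no shelf-life claim.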